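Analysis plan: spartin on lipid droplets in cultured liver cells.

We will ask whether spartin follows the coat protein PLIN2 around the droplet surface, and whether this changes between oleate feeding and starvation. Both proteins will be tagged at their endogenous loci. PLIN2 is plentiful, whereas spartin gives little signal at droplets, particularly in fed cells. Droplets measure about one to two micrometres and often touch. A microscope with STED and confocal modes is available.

Imaging design. PLIN2 will carry HaloTag, which generally labels more densely than SNAP, and will be imaged by STED with silicon rhodamine. Spartin will carry GFP and be imaged confocally. This allocation matters most. With incomplete labelling and few molecules and photons per spot, STED can reduce a scarce protein to dots whose profile is mostly chance, even when they clearly lie on the droplet.

Independent noise gives observed r ≈ true r × √(q1 × q2), where each q is the real fraction of a channel's profile variance. More spartin during starvation could therefore masquerade as closer association.

1. We will pilot fed cells, where the signal is weakest. The preference for GFP rests on observed signal quality rather than a measured bias, so we will check that its profiles are usable.
2. A separate spartin-Halo line will confirm location by STED. We will adopt dual STED only if both profiles are adequately labelled and reproducible. Repeat frames will reveal photon noise, but cannot reveal unlabelled molecules.
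3. Culture time and droplet size will be matched between conditions.
4. GFP will be acquired before STED, and registration will be checked with multicolour beads.
5. Each droplet will be traced in the PLIN2 channel. Both intensities will be sampled along that contour to give one Pearson's r.
6. We will report the distribution of r alongside spartin intensity, and compare it with values obtained by circularly shifting one profile around the contour.
7. Mean spartin intensity on exposed surfaces will be compared with that at droplet contacts, because one coefficient hides redistribution and unresolved neighbouring surfaces can inflate it.

Interpretation. Conclusions will concern co-distribution at confocal resolution, roughly 250 nm. Near-zero values from dim droplets, or droplets below that size, will not be taken as evidence of independence.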